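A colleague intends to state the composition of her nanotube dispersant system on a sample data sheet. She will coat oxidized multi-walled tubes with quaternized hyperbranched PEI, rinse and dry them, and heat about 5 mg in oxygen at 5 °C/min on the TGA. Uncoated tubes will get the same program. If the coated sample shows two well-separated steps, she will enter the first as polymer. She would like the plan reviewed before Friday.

Most people would subtract the blank and call the first step polymer. Yet this hybrid's loss below 400 °C far exceeds the blank plus the polymer indicated by nitrogen, probably because some tube carbon burns early. Two distinct steps don't exclude that.

She should measure nitrogen mass percentage, N, in the washed, dried product, the starting tubes and the exact quaternized polymer used, then calculate:

Polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes)

That estimate belongs on the data sheet, with TGA cited as qualitative support for coating.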